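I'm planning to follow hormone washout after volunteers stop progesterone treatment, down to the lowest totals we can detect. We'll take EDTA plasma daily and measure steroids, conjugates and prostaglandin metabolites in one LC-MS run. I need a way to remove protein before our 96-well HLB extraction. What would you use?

Before removing anything in bulk, consider whether your target goes with it, because whatever does will never be counted. Heart attack mortality looks too low when a database drops emergency department visits, since early deaths are dropped along with them.

Your hormones circulate partly bound to the protein you want gone, so precipitation probably removes some. Faint late samples could become undetectable, making washout seem to finish early.

I would still precipitate, but digest first, which improves recovery. Skip phosphoric acid, as it can cost you analyte. Give plasma containing internal standards 15 minutes of shaking at 37 °C with 0.4 mg/mL proteinase K and 5 mM calcium chloride. Add half a plasma volume of 0.1 M zinc sulfate and one volume of cold methanol. Mix, spin, and dilute the supernatant to 25% methanol for your plate.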